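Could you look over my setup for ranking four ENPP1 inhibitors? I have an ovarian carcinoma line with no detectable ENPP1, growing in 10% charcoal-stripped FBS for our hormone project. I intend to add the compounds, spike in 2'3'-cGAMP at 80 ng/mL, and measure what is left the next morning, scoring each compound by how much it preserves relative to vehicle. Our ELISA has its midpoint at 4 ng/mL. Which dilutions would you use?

Add a source of active ENPP1 first, because your vehicle wells will probably retain most of their cGAMP and leave nothing to rescue. Your cells lack the enzyme, and you cannot count on this serum to provide it. Although stripping leaves most protein behind, the resulting FBS can be inactive against cGAMP. Even an excellent inhibitor would then look useless.

1. Express ENPP1 in your line, keeping the present medium. Include parental cells and wells with no cells.
2. Wash off any regular serum used during transfection. Apply each inhibitor series 30 minutes before cGAMP, then sample immediately after the spike and about 20 hours later.
3. Dilute initial, parental, no-cell and fully inhibited samples twentyfold, since they should be near 80 ng/mL. Assay the remaining wells both twentyfold and twofold diluted.
4. Compute recovery as final over initial, and loss as 1 − (recovery with cells/recovery without cells). Fit loss against dose to rank the compounds.

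Evidence for this stability is limited to one commercial product, so try your lot overnight without cells beforehand. Expect nearly full recovery.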